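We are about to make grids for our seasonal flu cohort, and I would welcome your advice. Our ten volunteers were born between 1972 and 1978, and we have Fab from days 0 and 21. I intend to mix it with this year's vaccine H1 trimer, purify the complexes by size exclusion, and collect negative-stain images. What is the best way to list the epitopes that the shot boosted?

Add older H1 trimers, one from 1977–1986 and one from around 1999, and map both days separately on all three antigens. Your volunteers' memory cells can respond to the vaccine through avidity while making antibodies whose Fabs bind it too weakly to survive purification. Those Fabs may stay on a strain resembling the one that primed them. Compare day 21 with day 0 within each antigen, then combine every site that appeared or increased. How often this adds sites is unknown, so pilot it on several donors and confirm additions by serum competition.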